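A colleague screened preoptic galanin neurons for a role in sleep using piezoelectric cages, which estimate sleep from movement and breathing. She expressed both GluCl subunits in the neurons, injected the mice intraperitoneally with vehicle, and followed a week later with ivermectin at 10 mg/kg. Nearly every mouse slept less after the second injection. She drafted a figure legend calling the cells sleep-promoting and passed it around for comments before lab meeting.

The legend should be withdrawn, because ivermectin at 10 mg/kg can increase wakefulness and reduce NREM and REM sleep in mice with no functional channel. Her vehicle comparison adds that action to any effect of silencing, whether sleep is read from a cage floor or from electrodes. Agreement among mice is no protection, since they all received the drug. She should report that the pattern matches ivermectin's own effect and leave the neurons' role open.

The repeat should go as follows.

1. Prepare mice with identical surgery but only the β subunit, which cannot form a working channel.
2. Use EEG/EMG to choose the dose, since cage sensors separate sleep stages less reliably. Record these controls for 24 hours at baseline and at least 48 hours after each candidate dose, beginning at 5 mg/kg. Reject any dose that shifts a state, and require confidence intervals that exclude changes as large as the effect sought.
3. Verify silencing in two-subunit mice on the second day, using electrophysiology or c-Fos with a galanin marker. This matters because 2.5 mg/kg may leave sleep unchanged even with a complete channel.
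4. Give both groups vehicle and then ivermectin at the same circadian time. Record four days after each, and examine every light and dark phase separately.
5. Subtract the controls' ivermectin-minus-vehicle change from the same change in two-subunit mice, and test the group × treatment interaction.
6. Repeat the drug-only control under any challenge she adds, such as sleep deprivation.

The usable range seems to lie narrowly around 5 mg/kg, but the evidence is limited and applies to propylene glycol as the vehicle, so she must check it in her preparation. To learn whether her first result exceeded the drug's effect, she can give β-only mice 10 mg/kg in the same cages.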